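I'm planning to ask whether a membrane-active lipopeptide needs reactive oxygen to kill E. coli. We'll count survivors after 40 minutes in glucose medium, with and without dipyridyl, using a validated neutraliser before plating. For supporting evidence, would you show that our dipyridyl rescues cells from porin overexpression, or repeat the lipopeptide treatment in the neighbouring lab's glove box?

Carryover onto the plates is the familiar concern, but your neutraliser covers that. What troubles me is validating a blocker under one stress for use under another. Its effects depend on the state of the cell, so success needn't transfer. A convincing porin rescue could simply make you more confident in a false negative for the lipopeptide.

Dipyridyl can be harmless alone, protect against porin overexpression, and still worsen a membrane-active compound's radical signal, DNA damage and killing. Experience elsewhere is mixed, so treat this as a possibility to test.

Choose the glove box, run oxygen-free. Use anaerobic starters, purged medium and no chelator, and confirm that an obligate aerobe won't grow. Killing equal to that in air would mean reactive oxygen isn't required, though it might contribute aerobically. Also measure the radical probe HPF in these cultures and in your dipyridyl series, at 0, 250 and 500 µM. Unless the signal drops in co-treated cells, call any lack of rescue inconclusive.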